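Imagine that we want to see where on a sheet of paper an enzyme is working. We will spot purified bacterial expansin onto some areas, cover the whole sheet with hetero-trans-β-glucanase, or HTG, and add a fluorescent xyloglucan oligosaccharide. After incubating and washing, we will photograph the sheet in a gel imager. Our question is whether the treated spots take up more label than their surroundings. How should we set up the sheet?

You would probably soak it at pH 5.5, because HTG likes that best. But we are looking for contrast, and a bright sheet needn't have any. In radioactive assays with *Equisetum* HTG and lysate containing *Bacillus subtilis* EXLX1, the expansin's boost is largest at pH 4.5, middling at 6–6.8, and faint or absent at 5.5. At the enzyme's optimum, good expansin can be invisible.

We have purified protein and a different readout, so we should check whether that pattern applies. Prepare three sheets, at pH 4.5, 5.5 and 6. On each, place triplicate spots of expansin, its storage buffer and plain buffer. Had we used crude extract, our matched control would be empty-vector lysate. Include bovine serum albumin everywhere, so that a spot doesn't win merely by containing protein, and make parallel sheets with inactive HTG.

Wash all the sheets into the same buffer before imaging. Subtract the inactive-enzyme background and divide expansin intensity by storage-buffer intensity. Then do your mapping at the pH where that ratio is most clearly above 1.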